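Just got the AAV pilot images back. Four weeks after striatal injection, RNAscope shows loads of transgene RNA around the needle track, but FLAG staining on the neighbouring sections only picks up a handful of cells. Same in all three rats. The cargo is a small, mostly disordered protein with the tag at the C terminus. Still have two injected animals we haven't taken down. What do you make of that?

My best bet is that the protein is made but rapidly degraded, which is common for small disordered proteins. Delivery looks fine, and three matching rats argue against a bad injection. I'd hold the last two until you've run some checks on spare sections.

The possibilities, in order, are these:

- The protein turns over quickly or loses its tag. Stain with an antibody against the cargo, if one exists. Plenty of cargo without FLAG suggests clipping or masking, and favours moving the tag. For instability, try a fluorescent protein fusion, provided function survives.
- The staining is missing it. Single FLAG tags can be weak in brain, and small soluble proteins can wash out. Try a second anti-FLAG, with and without citrate retrieval (pH 6, 80°C for 30 minutes), alongside known FLAG-positive tissue. Add tyramide amplification if needed.
- Some of the RNAscope signal is vector DNA. Probes can detect AAV genomes, which are concentrated near the track. Signal that survives RNase, or appears with a sense probe, points that way, especially if it's mostly nuclear dots.
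- Translation is poor. Check the Kozak context, upstream start codons and tag frame in the plasmid that was packaged.

The quickest informative experiment is to transfect that plasmid into cells where the promoter works, then blot and stain with and without 10 µM MG132 for four to six hours. A large increase supports degradation, while a strong signal without inhibitor shifts suspicion towards the tissue staining. Also check NeuN and Iba1 around the track, in case high expressers have died.

I'd then take one rat fresh, freezing striatal punches for a western and DNase-treated RT-qPCR, with uninjected tissue as the control. Use a Tris-tricine gel and a 0.2 µm membrane with a short transfer, since small proteins are easily lost. Perfuse the other with 4% PFA, post-fixing for only four to six hours, once you've optimised the stain.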